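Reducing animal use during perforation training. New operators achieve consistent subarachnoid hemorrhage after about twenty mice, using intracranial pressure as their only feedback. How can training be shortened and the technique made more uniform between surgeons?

Move the early learning onto cadavers and give trainees feedback on where the filament goes. ICP confirms a bleed, but says little about why an attempt failed.

- Start with vessel handling and knots on fine silicone tubing, then use about five fresh surplus cadavers from other work, ideally of your strain. Expose the circle of Willis in some, with the filament left in place, so that trainees can see where it exits. In C57Bl/6 mice, expect this often to be the internal carotid just inside the skull, though the site varies. Resistance doesn't prove that the tip has reached the bifurcation.
- Fix the strain, filament type and tip, mouse weight range, head position, anesthesia and temperature in one written protocol. A simple head holder removes much of the variation.
- Mark the filament for depth. Resistance at about 5 mm usually means the pterygopalatine artery, while perforation usually comes at around 10 mm or slightly beyond. Withdraw as soon as ICP rises.
- Make the first live cases supervised, nonrecovery procedures, with video through the microscope. Add laser Doppler if available, since falling flow without an ICP rise suggests occlusion without perforation.
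- Inspect every brain immediately, photograph and grade the clot, and review it alongside the trace and video.

Sign people off on performance, for example four of five consecutive bleeds within your experienced surgeon's ICP range, then confirm survival in their first recovery cases. Balance experimental groups within each surgeon.

If uniformity remains poor and vessel rupture isn't essential to your question, prechiasmatic blood injection is easier to learn and fixes the blood volume.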